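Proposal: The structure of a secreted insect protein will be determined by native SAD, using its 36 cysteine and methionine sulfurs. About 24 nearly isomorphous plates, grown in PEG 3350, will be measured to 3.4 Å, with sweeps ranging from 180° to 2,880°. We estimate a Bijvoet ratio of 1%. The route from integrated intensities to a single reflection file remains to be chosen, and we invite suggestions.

Review: The open step is the one in which many unlike measurements are adjusted to agree, before a very slight contrast is read from them. An adjustment that is adequate for the averages can still leave distortions as large as the contrast, and extra observations may simply carry the same distortions.

In this project, the plates need the adjustment and the sulfurs supply the contrast. A routine merge could report noise, and the applicants would conclude that native phasing is beyond these crystals.

The proposal should name its merging program, since that choice can separate a solved substructure from a failed one, probably because of residual scaling error. I recommend phenix.scale_and_merge, with its local scaling and weighting for anomalous differences. Its advantage over AIMLESS rests on a single protein, and how XSCALE compares is unknown. Supply all the data unmerged and consistently indexed, with Friedel mates separate, before any plate is rejected. Because the shortest sweep is about a sixteenth of the longest, lower minimum_datafile_fraction from 0.30 to 0.05, or further if the observation counts require it, so that short sweeps are retained. Request enough time for a multiplicity in the hundreds and an overall I/σ near 150, as half that I/σ may not suffice.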